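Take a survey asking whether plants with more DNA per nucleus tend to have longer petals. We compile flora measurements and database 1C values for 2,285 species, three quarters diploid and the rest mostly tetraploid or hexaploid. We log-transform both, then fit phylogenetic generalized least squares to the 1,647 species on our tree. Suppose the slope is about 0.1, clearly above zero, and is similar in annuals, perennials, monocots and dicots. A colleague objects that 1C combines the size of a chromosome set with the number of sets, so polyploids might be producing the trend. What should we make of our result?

Your colleague is right that 1C reflects both the size of a chromosome set and the number of sets. Whether that matters depends on your question, and you asked about DNA per nucleus. A tetraploid really does have more of it than an otherwise similar diploid, so polyploidy is one of the ways your predictor varies. Dividing it out to get the size of one set, 1Cx, would answer a different question.

Could polyploids supply much of the slope? Tetraploidy and hexaploidy initially multiply DNA content by two or three, whereas diploid genomes differ by more than a hundredfold, so ploidy probably accounts for a modest share of the overall spread. It could count for more in a phylogenetic regression, which gives considerable weight to differences between close relatives, and polyploids often do have larger flowers. Agreement among your subgroups doesn't exclude this, since all contain polyploids. But even a trend arising entirely this way would change the explanation while leaving the association true.

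A separate concern is that the database value and the flora description may come from different cytotypes of one species. Occasional twofold mismatches would mostly add noise and flatten the slope. To create it, the errors would have to track petal length systematically across many lineages, which seems unlikely.

Your result therefore stands: among the 1,647 species analysed, those with more nuclear DNA tend to have longer petals after accounting for shared ancestry. The trend is shallow, with a slope of 0.1 corresponding to petals about 7% longer per doubling of DNA, or 26% longer per tenfold increase. Report it as an association with total DNA content, without claiming that DNA amount causes it. If you also want to know which component carries it, refit within diploids or enter log 1Cx and log ploidy together.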